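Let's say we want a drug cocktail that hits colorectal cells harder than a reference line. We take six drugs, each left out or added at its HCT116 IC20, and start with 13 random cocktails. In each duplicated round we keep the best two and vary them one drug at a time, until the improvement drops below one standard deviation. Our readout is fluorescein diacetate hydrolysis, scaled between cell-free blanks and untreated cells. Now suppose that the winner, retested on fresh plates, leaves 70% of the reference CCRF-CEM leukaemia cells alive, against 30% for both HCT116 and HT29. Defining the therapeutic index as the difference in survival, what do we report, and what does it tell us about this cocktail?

We report a therapeutic index of 70 − 30 = 40 percentage points for both HCT116 and HT29. At the tested doses, the cocktail hits both colorectal lines substantially harder than CCRF-CEM, reducing their viability signal by 70% against 30% for the reference.

We can trust this figure because it comes from fresh plates, so it does not inherit the lucky readings that may have helped the cocktail win. Scaling each line between blanks and its own untreated cells makes the percentages comparable, and the matching HT29 result shows that the effect extends beyond the line used to set the doses.

Might we have missed much greater selectivity by fixing each drug at its IC20? Other doses could do better, but that would matter only if we claimed to have found the optimum. Untested mixtures cannot alter the gap we measured for this one. We wanted a cocktail that acts preferentially on colorectal cells relative to our reference line, and we have found one.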